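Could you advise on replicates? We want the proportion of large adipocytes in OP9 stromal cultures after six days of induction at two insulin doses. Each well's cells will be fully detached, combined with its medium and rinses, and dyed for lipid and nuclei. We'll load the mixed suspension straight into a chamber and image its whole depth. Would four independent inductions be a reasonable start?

Replication helps only if the cells you count represent the well, and suspensions can separate. Keeping just one layer then biases every replicate alike. Cultured adipocytes invite this error because some float and others sink, for unknown reasons. Day-six OP9 adipocytes pellet, so skimming after a spin would undercount them.

That error requires a layer to be left behind, however. You pool everything, sample it mixed, and image from floor to ceiling, so a cell is counted whether it rises or settles.

Go ahead with four inductions, running both doses in each. Score adipocytes by diameter and droplet appearance together, calculate one proportion per dose per induction, and analyse the paired differences.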